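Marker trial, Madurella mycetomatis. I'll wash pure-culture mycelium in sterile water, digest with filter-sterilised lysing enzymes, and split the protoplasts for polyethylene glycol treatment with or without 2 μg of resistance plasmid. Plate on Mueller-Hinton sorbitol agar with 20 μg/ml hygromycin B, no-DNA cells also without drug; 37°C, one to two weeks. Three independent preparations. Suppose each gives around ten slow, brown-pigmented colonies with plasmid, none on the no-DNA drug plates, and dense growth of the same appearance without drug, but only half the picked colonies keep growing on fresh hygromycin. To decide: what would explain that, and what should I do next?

My first question is why colonies need the plasmid to appear but only some stay resistant. A naturally resistant contaminant could emerge over two weeks, but it should also appear on the no-DNA drug plates and keep growing on fresh hygromycin. To fit, it would have to enter only the plasmid arm in all three preparations and resemble slow, brown Madurella. With pure cultures and filtered enzymes, I find that very unlikely.

I also wonder about untransformed cells escaping selection, but roughly thirty colonies against none argues that selection works. Losing half on transfer fits a familiar feature of fungal protoplast transformation: unintegrated plasmid gives temporary resistance and is then diluted out. Colonies containing both transformed and untransformed nuclei can behave similarly.

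I read this as successful transformation, with roughly five candidate stable transformants per preparation, or two to three per microgram, and the rest mostly abortive. Next I would purify the survivors by hyphal-tip transfer on hygromycin, passage them without drug, and retest resistance. I would then confirm the resistance gene by PCR against the untransformed parent and establish integration by Southern blot or junction sequencing. I would keep the protocol and pick about twice as many colonies as I need.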